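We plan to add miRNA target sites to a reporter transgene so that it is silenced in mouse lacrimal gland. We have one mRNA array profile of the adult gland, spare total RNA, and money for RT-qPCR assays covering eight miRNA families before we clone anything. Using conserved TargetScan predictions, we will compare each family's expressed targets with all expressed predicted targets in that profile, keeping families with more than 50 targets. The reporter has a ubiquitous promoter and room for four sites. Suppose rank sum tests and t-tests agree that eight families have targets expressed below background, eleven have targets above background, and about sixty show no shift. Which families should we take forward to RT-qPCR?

The reporter will be silenced only by miRNAs that are abundant and active in the gland. Such miRNAs destabilise their targets, and genes that need high expression in a tissue tend to avoid sites for them. Both effects predict targets sitting below background, which is the pattern shown by eight families.

The eleven families with elevated targets could tempt me, because some miRNAs are expressed alongside the genes they tune. However, high target levels are more simply explained by weak repression or by the kinds of genes carrying those sites, and they give no positive reason to expect strong silencing. The sixty unshifted families may conceal an abundant miRNA, but I need only enough good candidates to fill four sites, so missing one matters little.

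Predicted targets tend to have longer, better conserved untranslated regions than other genes, which could bias a comparison with the whole transcriptome. Using all expressed predicted targets as background removes much of that problem. Requiring more than 50 targets limits noise, and agreement between the tests argues against a few outliers driving the shifts, although it is not independent replication.

With about eighty families tested, a few hits could arise by chance, and overlapping target lists could let one family borrow another's signal. A single array also blends cell types. These are reasons to treat the list as candidates, but RT-qPCR should expose families that are scarce, and the bulk profile should mainly reflect the acinar cells that make up most of the gland.

I would take forward the eight families whose targets are expressed below background, then build the four sites against the most abundant confirmed miRNAs. My one precaution would be to calibrate the assays with synthetic standards, so that differences in efficiency do not distort the ranking. I am fairly confident that this is the best use of the eight assays, though actual silencing remains an expectation until the reporter is tested.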